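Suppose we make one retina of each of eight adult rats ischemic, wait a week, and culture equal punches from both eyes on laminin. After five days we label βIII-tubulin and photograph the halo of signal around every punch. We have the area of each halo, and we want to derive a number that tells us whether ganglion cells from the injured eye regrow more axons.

First add a GFAP stain to identify glia, because the halo has two sources. Ganglion cells extend axons, while Müller cells and astrocytes crawl out, some expressing βIII-tubulin. Ignoring overlap, the difference between eyes is therefore:

Δ labeled area = Δ axon area + Δ labeled glial area.

Ischemia raises the last term, so the total can rise with axons unchanged. Distance alone cannot remove that term, since glial processes can reach far. The number we need is thus the count of thin, continuous, tubulin-positive fibers that lack GFAP and cross a line 200 µm from the punch edge.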